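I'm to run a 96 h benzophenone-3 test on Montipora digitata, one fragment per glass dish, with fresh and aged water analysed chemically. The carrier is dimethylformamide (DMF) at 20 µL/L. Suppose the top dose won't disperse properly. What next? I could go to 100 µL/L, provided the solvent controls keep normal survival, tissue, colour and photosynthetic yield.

Most people would worry about compound vanishing from solution, but the water analyses will reveal that.

What bothers me is taking silence as permission. A signal that depends on a later step stays flat whenever the process stops earlier. One salt-loving microbe's actin assembles without detectably scattering light, probably because its filaments must also bundle. My controls would report stress only once it became injury, so I could raise the solvent and wrongly think it inert.

And DMF does disturb this coral, though nobody knows why. It can trigger ejection of digestive filaments below 100 µL/L, possibly even at my starting dose, while those four endpoints look normal at 1,500.

My next move is therefore to remove it. I'll stir excess compound in seawater, in glass, for at least 48 h at test temperature, allow an hour's settling, and draw off the central 80%. That becomes my top dose, and I'll dilute the rest from it.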